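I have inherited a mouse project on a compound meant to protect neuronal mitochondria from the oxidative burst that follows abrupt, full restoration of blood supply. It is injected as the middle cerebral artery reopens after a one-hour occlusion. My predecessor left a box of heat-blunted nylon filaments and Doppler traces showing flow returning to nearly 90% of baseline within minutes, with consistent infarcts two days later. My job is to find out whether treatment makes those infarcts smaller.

Does that strong recovery of flow matter for my question? It would if I were testing whether an antiplatelet drug improves reflow. Bare nylon acts chiefly as a removable plug, so controls can recover too well for an antithrombotic benefit to show. A collagen coating is meant to supply a persistent thrombotic deficit in such experiments.

This compound, though, targets injury caused by prompt reperfusion, and my endpoint is infarct size. Rapid return of blood is the condition I need, and the untreated infarcts give the drug something to reduce. Promoting clots would undermine that condition and could hinder delivery to the tissue. I will keep the filaments bare.

1. I will inspect and disinfect the filaments, match their tip diameters, and use mice in the same weight range as before.
2. I will calculate animal numbers from the spread of the existing infarct volumes, then have a colleague randomize and code the drug and vehicle syringes.
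3. With anesthesia and body temperature held steady, I will take a Doppler baseline and express later readings as 100 × reading / baseline. A successful insertion must bring that below 20%.
4. After 60 minutes I will withdraw the filament and inject. Another hour of recording will document reperfusion and reveal any unexpected effect of the compound on flow.
5. I will apply preset exclusions for inadequate occlusion and perforation while still blinded, and account for every death.
6. At 48 hours I will score neurological function and section the brains. To correct for swelling, I will calculate infarct volume as the opposite hemisphere's volume minus the surviving volume on the injured side.
7. I will compare the groups and report the difference with a confidence interval.

If both groups reperfuse equally well and the treated mice have smaller infarcts, that will be consistent with the tissue protection we are looking for.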